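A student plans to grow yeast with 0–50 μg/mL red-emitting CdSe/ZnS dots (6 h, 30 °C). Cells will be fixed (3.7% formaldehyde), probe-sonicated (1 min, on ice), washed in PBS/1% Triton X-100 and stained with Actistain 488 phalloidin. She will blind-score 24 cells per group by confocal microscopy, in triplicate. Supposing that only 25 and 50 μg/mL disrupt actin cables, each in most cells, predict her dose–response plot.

Let's follow the cells through the preparation and ask whether it could create a difference that wasn't there in life. Yeast actin cables are delicate, and a minute of probe sonication followed by detergent sounds rough. However, formaldehyde comes first, so the cables are already crosslinked inside a tough cell wall. Sonication on ice at modest power mainly separates clumps, Triton lets the stain in, and phalloidin binds and stabilises existing filaments. It can't drive rearrangement in a fixed cell.

We might still lose some faint cables, but every group gets the same handling. To invent a dose response, the processing would have to destroy cables selectively in dot-treated cells, and we have little reason to expect that after fixation. To hide the real response, it would have to strip cables from most control cells, which is unlikely and would be obvious. At most, we expect a modestly raised baseline.

Could the dots themselves confuse the scoring? They do absorb at 488 nm, but their narrow red emission is well separated from the green stain. With an ordinary green detection window, very little should leak through, certainly too little to mask cables in most cells.

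So we put dose on the horizontal axis and the percentage of cells with disrupted cables on the vertical, and we draw a step. The control and all doses below 25 μg/mL sit on a low baseline, as a rough guess 5–20%, since some normal cells lack clear cables. At 25 and 50 μg/mL, the values jump above half, perhaps to 60–90%, and 50 need not be higher than 25. With 24 cells, each replicate will scatter by roughly ten percentage points, which won't obscure a jump that large. The threshold lies between her highest inactive dose and 25 μg/mL.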